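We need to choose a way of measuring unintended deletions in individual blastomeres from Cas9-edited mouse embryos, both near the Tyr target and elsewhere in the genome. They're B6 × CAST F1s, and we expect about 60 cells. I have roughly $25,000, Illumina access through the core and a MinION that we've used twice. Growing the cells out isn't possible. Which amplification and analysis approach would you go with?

I'd use primary template-directed amplification (PTA, sold as ResolveDNA) and Illumina whole-genome sequencing. PTA gives more even coverage and less allelic dropout than MDA, which matters because dropout mimics deletion. Your cross supplies a phased SNP roughly every 150 bp, so you can check most calls against a parental haplotype.

As rough allowances, pending quotes, budget $5,000 for amplification and libraries, $15,000 for sequencing at 20 to 25×, and $5,000 for a pilot and validation.

- Pilot six to eight cells, and screen all libraries shallowly before sequencing deeply. Include about ten unedited blastomeres in the study to establish background, plus bulk DNA from both parents.
- Align with a strain-aware approach, such as an N-masked reference with SNPsplit, so that poor CAST mapping doesn't resemble loss.
- Around Tyr, combine junction reads, depth and haplotype loss. Inspect all of chromosome 7, since cutting can cause segmental or whole-chromosome loss.
- Elsewhere, use haplotype-specific copy number for large losses, Manta or DELLY for junctions, and GATK with phasing filters for small indels. Require the intact version of the affected haplotype to be essentially absent, with no deletion reads on the other. Misalignment can make a real deletion read look intact, so try tolerating one such read, with a per-cell minimum of supporting reads to limit false calls.
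- Measure sensitivity by deletion size in each cell using known B6/CAST differences. The best tolerance for PTA at this depth is uncertain, so compare allowing zero and one intact read, watching background in the unedited cells.

Keep the MinION for confirming junctions by PCR. PTA products are short, so design amplicons of a few hundred bases.

If sequencing quotes come in high, use 1 to 2× genomes plus deep capture around Tyr and predicted off-target sites. You'd retain megabase-scale losses but miss small deletions elsewhere. MDA with long-range PCR and nanopore sequencing is better if complex on-target alleles become the priority, at the cost of more dropout and chimeras.

Record which embryo each cell came from and collect every blastomere, because shared or reciprocal changes in siblings are your best validation. Remove polar bodies when dissociating, as they can confuse the genotypes. Also check your guide and PAM against CAST, since a strain variant could bias cutting.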